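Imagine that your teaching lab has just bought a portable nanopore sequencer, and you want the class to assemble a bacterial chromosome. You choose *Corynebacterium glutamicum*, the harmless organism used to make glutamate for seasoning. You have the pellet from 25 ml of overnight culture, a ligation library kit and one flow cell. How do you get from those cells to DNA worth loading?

A pore cannot read length you have already lost. Beating these cells can leave 2–8 kb pieces, and they resist detergent alone. So borrow Zymolyase from the yeast bench. There is no yeast glucan here, but that bottle also contains protease, the plausible though unproven helper.

Give your pellet 30 units of 100T in 2 ml containing SDS, Triton X-100 and Tween-80 at 2% apiece, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Allow half an hour at 50°C and three hours at 37°C. Purify gently with phenol-chloroform and isopropanol, then check for roughly 20 kb.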